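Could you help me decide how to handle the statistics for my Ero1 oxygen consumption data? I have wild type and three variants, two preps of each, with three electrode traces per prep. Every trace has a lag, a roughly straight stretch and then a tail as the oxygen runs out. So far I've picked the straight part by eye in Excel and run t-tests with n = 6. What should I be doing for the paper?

Treat the prep as your replicate, which makes n = 2. The three traces only measure technical repeatability, so using n = 6 overstates your confidence. If you can, make at least one more prep of each protein, assaying variants alongside wild type.

Replace picking by eye with one rule for every trace. Use Excel's SLOPE function over a sliding window, perhaps 30 seconds but well within your shortest straight stretch, and take the steepest rate. Subtract the background without Ero1 and divide by enzyme concentration. Check that halving or doubling the window leaves your conclusions unchanged.

Measure the lag too, as the time where that steepest line crosses the starting oxygen baseline. It can reflect reduction of Ero1's regulatory disulfides, so variants may differ there even when their rates match. Leave out the tail.

Average the traces within each prep. With three or more preps, run a one-way ANOVA on log rates with Dunnett's comparisons against wild type, adding batch as a blocking factor if they were made in matched sets. Report fold changes with 95% confidence intervals, and plot prep means over the individual measurements.

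If more preps aren't feasible, show both prep means and describe the effect sizes without p-values. A large difference seen in both preps can still be convincing.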